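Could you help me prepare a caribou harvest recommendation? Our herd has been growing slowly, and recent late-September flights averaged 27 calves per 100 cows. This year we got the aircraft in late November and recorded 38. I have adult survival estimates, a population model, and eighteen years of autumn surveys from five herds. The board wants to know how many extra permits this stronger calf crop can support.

First establish how much of that increase is real. November sounds like the tougher test, but observed ratios can grow while calves are dying, possibly because cows with calves are last to enter conspicuous groups. In a growing herd, two months could explain your whole gain. The evidence is observational and geographically narrow, so check it locally.

1. Plot survey dates against year to confirm that their effects can be separated.
2. Model ratio = intercept + b × day of year + c × year, with a random herd intercept. Fit growth and decline periods separately, and use the growth slope.
3. Choose a reference day within the sampled dates that suits your population model. Subtract b × (survey day − reference day) from every ratio.
4. Run the harvest projection using the estimated b and both confidence limits, even if b is nonsignificant. Include survey sampling error each time.
5. Give the board the resulting range of permits. If timing and sampling error could account for the increase, this survey does not justify extra permits.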